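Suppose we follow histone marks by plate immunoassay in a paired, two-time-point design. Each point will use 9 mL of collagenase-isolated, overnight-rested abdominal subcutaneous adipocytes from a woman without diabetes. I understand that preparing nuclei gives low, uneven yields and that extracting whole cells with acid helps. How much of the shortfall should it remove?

Homogenize whole cells in 0.33 M sulfuric acid, remove the oil, extract the remainder cold for two hours, clarify, and precipitate with 25% trichloroacetic acid.

The histone available for your plate equals cellular content times fractional recovery, so the remaining shortfall is one minus recovery. That leaves essentially none for H3 and about 30% or less for H2B.

Protein yield rises two- to threefold over sucrose/NP-40 nuclei. Multiplying roughly 100 µg by two-thirds suggests 65 µg of histone, assuming stained histone bands contain nothing else, which can overestimate it. Plan on full H3 recovery and allow for some H2B loss.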